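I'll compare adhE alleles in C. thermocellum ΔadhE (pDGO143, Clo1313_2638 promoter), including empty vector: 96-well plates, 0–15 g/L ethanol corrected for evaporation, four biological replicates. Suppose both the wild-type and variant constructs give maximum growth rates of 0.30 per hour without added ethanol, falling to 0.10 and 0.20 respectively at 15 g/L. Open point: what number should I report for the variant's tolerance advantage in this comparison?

Both constructs grow at 0.30 per hour without added ethanol, so there is no baseline difference to remove. At 15 g/L, the wild type retains one-third of its rate and the variant two-thirds. Doubling times lengthen from about 2.3 hours to 6.9 and 3.5 hours, respectively.

One concern is that the cells make ethanol, so the alleles might experience different doses. Assuming a typical 5 g/L of sugar, complete fermentation could yield at most roughly 2.5 g/L, and probably under 1 g/L would have accumulated when maximum growth is measured. On a rough linear interpolation, the wild type loses 0.013 per hour for each g/L, so explaining the 0.10 gap would require a difference of about 7.5 g/L. Endogenous production is far too small. Evaporation at thermophilic temperatures could be substantial, but it has been corrected for, and a residual difference that large between constructs is implausible.

Another concern is whether the slower culture has time to show its maximum rate. Three doublings take about 21 hours for the wild type and 10 for the variant, both within an ordinary run of a day or two. Sugar depletion and acidification mainly follow biomass accumulation, so they should limit the final density more than the early exponential slope.

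The number to report is a twofold higher maximum growth rate at 15 g/L added ethanol, 0.20 versus 0.10 per hour. Equivalently, the variant retains 67% of its uninhibited rate against 33%, an advantage of about 33 percentage points. The concentration should accompany the figure, since it does not mean that the variant tolerates twice as much ethanol. The empty-vector result belongs alongside it to show whether the variant resembles loss of AdhE, but does not change this ratio.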